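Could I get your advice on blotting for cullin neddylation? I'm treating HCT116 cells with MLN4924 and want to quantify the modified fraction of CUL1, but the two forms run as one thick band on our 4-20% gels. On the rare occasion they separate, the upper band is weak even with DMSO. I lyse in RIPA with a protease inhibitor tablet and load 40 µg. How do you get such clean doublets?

You're probably losing NEDD8 during lysis, and your gel is compressing what remains. The COP9 signalosome is a metalloprotease that standard inhibitor tablets don't reliably stop.

Rinse the cells quickly with cold PBS, lyse directly in hot buffer containing 2% SDS, heat at 95°C for 5 to 10 minutes, and sonicate. Add dye and reducing agent after your BCA assay. If you need to keep RIPA, add fresh 2 to 5 mM 1,10-phenanthroline, plus 10 mM NEM for cysteine proteases, and work on ice.

Switch to a 7 or 7.5% Tris-glycine gel, or 3-8% Tris-acetate, and load just 10 to 15 µg, since heavy bands merge. Run at 100 to 120 V until the 50 kDa marker nears the bottom. CUL1 should sit around 85 to 90 kDa, with the modified form roughly 8 kDa higher.

Include a sample given 1 µM MLN4924 for two hours, which should eliminate the upper band. If that band stays weak in DMSO after hot lysis, treat cells with 1 µM CSN5i-3 for a few hours to drive CUL1 into the modified form. A strong upper band then means your baseline is simply low, while a weak one suggests trying another antibody.

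Quantify the upper band divided by the sum of both, using unsaturated images.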